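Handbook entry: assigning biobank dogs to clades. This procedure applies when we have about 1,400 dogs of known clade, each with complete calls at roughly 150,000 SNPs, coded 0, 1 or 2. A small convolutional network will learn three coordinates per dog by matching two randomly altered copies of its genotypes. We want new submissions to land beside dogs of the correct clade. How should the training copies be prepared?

1. Make random allele flipping the main alteration. Masking calls looks safer because it writes nothing false, but alone it gives about four times the clade error on held-out dogs. Masking more heavily does not repair this.

2. For every copy, draw a new flip rate uniformly between near zero and 0.99. At that rate, turn 0 or 2 into 1, and turn 1 into 0 or 2 with equal chance. Unrealistic rates are tolerated, although a ceiling of 0.5 works equally well.

3. Mask afterward at a separate rate drawn from the same range, and one-hot encode 0, 1, 2 and missing. Masking adds little on complete calls, but tolerance of gaps in later submissions is not established for flipping alone.

4. Train masking-only, flipping-only and combined versions across several seeds, because runs vary. Score each by assigning held-out dogs to clades from their three nearest training neighbors.

5. Keep flipping as the main alteration if its lead over masking exceeds the spread between seeds. Otherwise, adopt the version that best serves the biobank's assignments.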